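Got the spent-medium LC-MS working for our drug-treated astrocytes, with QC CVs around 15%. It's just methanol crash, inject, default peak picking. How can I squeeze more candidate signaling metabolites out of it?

Your biggest gain will probably come from concentrating the sample and lowering the medium background, since signaling molecules are often nanomolar.

1. Collect for 4 to 24 hours in a small volume of serum-free, phenol-red-free medium, if the cells tolerate it. Include cell-free blanks with and without drug.
2. Extract 1 to 2 mL on polymeric reversed-phase SPE and reconstitute in 50 to 100 µL for lipid mediators. Keep the crash for polar compounds.
3. Run both C18 and HILIC, in both polarities.
4. Retune peak picking to your real peak widths, lower the intensity threshold and fill gaps. Try this today on existing files.
5. Add targeted assays for prostaglandins, adenosine, kynurenic acid and glutamate.
6. Profile the cells too, and integrate whatever changes there in the raw medium files, without a threshold. Include decreases, since some may reflect export.

Prioritize features at least threefold above blanks, especially those unchanged by an inactive analog if you have one, and check LDH release to exclude leakage.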